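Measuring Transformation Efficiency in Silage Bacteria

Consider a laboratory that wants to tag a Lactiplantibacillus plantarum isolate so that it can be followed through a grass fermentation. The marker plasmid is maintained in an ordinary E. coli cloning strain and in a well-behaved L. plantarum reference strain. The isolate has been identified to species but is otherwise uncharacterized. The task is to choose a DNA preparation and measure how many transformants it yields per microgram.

Begin by preparing the plasmid in dam⁻ dcm⁻ E. coli, because unmethylated DNA is the baseline that any other source must beat. Neither existing stock supplies it.

The reference strain looks like a safe compromise, but members of one species often carry different restriction–modification systems. A relative's methyl groups can miss the sites that need protection, and they may create targets for methylation-dependent nucleases. In bifidobacteria, passage through a relative can be worse than having no methylation at all. The evidence covers few strains, so the outcome in a silage isolate has to be measured.

Divide one batch of competent isolate among the preparations, using equal masses of the same plasmid in triplicate, and include cells without DNA. Then calculate:

Efficiency = colonies ÷ (µg of DNA × fraction plated).

Adopt the reference strain as donor only if it exceeds the baseline in the isolate itself. Success in a restriction-deficient recipient says little about this. Where a restriction-deficient derivative of the isolate exists with its methylation intact, that derivative is the preferred source.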